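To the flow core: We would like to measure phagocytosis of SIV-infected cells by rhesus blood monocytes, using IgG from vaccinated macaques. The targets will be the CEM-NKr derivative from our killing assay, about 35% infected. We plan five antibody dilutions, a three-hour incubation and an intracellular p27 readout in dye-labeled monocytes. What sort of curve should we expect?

Reply: Your target earned its place in an assay that needs only contact, and you are now asking another cell to enclose it. An object can be thoroughly coated with antibody and still be too big to take in. Here, monocytes must surround a cell that is probably larger than they are, so I suspect you could get a flat curve and conclude that the vaccine raised no phagocytic antibodies.

My grounds come from human HIV work, where infected CEM-NKr cells can give no measurable uptake by primary monocytes, while the smaller primary CD4+ T cells work with just 10–40% infected. Size is the likely explanation, but it is unproven. Laboratories report mixed results, and I can't assume that macaque cells behave alike.

Please book a pilot first. Run activated, infected rhesus CD4+ T cells beside the line, starting with 30,000 targets and 90,000 monocytes per well. Include a known active antibody, an irrelevant one and a no-antibody control, and stain surface CD3 to flag attached T cells. Plan on primary targets unless the line performs comparably.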